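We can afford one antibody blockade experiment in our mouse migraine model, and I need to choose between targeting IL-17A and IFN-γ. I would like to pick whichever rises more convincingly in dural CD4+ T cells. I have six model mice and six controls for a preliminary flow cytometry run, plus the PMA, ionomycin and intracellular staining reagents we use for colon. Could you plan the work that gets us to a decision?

The natural first move is to copy your colon protocol, isolating cells and then stimulating them. For dura, that is reported to cost considerable viability, and your choice could end up reflecting which cells survived. Stimulate the undigested membrane instead.

1. Rehearse both orders on spare matched duras, since the evidence is one group's unmeasured impression. Compare survival, live CD4+ yield and staining above an intact, brefeldin-only control.
2. For the real run, give whole duras 20 ng/mL PMA, 1 µg/mL ionomycin and working-strength brefeldin A in RPMI with 10% serum and 10 mM HEPES for 4 hours at 37°C in 5% CO₂.
3. Only then apply 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. Dissociate, filter, wash and stain.
4. Estimate each cytokine's group difference and confidence interval, treating mice as replicates.

Favour the cytokine with a clear increase supported by adequate cell counts, and postpone the choice if neither has one. This assay shows production capacity, while blockade will test whether the cytokine matters.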